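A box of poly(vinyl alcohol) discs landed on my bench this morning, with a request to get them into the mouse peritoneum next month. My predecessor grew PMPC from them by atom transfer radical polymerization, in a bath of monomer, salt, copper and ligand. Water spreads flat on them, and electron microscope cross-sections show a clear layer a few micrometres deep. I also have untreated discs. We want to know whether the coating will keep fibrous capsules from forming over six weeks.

That visible layer worries me. The bath contained no free initiator, so the chains grew unchecked. PMPC this thick can roughen a gel enough to outweigh its hydration, and the capsules could end up several times thicker than on untreated discs.

Before booking surgery, I will run both kinds of disc through the optical profilometer without changing settings. I want about 1.5 µm RMS, and nothing above the untreated value.

If roughness has multiplied, I will start again with fresh initiator-bearing discs, adding 50 mM 2-hydroxyethyl 2-bromoisobutyrate to 500 mM monomer. This sacrificial initiator holds the chains to about ten units, since their length is approximately conversion times the ratio of monomer to free initiator. Loss of vinyl NMR signal against an internal standard will give me conversion.

The new discs should look disappointingly ordinary, with no distinct layer and almost the original contact angle. Surface phosphorus will tell me that they are grafted. Support for short brushes is still narrow, so I will score capsule frequency, thickness and collagen per area alongside untreated discs.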